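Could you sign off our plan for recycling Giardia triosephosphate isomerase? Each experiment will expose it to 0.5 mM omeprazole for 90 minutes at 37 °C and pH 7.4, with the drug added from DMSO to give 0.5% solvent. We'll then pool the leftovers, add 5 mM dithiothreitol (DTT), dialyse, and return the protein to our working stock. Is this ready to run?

I wouldn't worry about solvent damage at only 0.5% DMSO. The weak point is that your cleanup is designed for one form of a compound while your incubation uses another. Activated and unactivated forms can attack the same residue yet leave different linkages, so a way of removing one needn't remove the other.

DTT suits the disulfide left by acid-activated omeprazole, whereas yours stays neutral throughout. You'd be returning mostly dead protein to the stock and lowering every later specific activity.

Under your conditions, this enzyme acquires cysteine adducts that withstand reduction, probably thioethers at carbon 2 of the benzimidazole. DTT arrests the decline without recovering any activity or free thiols. Expect only about an eighth of the activity to survive 90 minutes.

Drop the recycling step, freeze untreated enzyme in single-use aliquots, and scale the reactions down to save material. Keep the 5 mM DTT if you need to stop a reaction, but label those leftovers as modified and store them separately.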